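Quantitative PCR of newly copied DNA is supposed to measure how strongly a replication origin fires. From my reading, the signal forms a hill, and the assay samples one spot on its slope. Deleting nearby DNA can move that spot uphill, flattering the shortened origin. The remedy is to compare at matched distances.

What I take from this is that a reading reflects where I sampled as well as what I changed.

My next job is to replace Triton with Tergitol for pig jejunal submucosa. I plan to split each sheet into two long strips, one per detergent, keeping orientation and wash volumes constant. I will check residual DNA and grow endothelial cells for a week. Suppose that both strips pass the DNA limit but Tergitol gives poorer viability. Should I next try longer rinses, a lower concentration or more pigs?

I would have changed sampling position along with treatment, and the result would add their effects together. My detergent is the deletion, and my position across the gut is the spot on the slope. Here, though, I need to match visible regions instead of distances, because smooth and wrinkled tissue lie side by side. Wrinkled tissue costs roughly 40 percentage points of day-7 viability. If Tergitol gets that side, I could spend weeks chasing toxicity, and more pigs would just repeat the bias.

Those strips couldn't rank the detergents even provisionally, and passing the DNA limit wouldn't make them equivalent. I would first inspect offcuts or photographs for texture. Then, before altering any chemistry, I would separate the regions in fresh sheets, randomize both detergents within each, and calculate day-7 differences for each region in each pig.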